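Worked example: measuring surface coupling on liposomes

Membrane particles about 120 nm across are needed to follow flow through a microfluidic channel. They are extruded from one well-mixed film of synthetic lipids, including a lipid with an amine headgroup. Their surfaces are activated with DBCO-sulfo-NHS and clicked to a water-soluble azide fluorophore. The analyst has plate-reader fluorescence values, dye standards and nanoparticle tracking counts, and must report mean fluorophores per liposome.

Bulk fluorescence adds together the dye on every kind of particle present. When cells release both Gag virus-like particles and extracellular vesicles, this matters greatly, because the vesicles can be a minority and still account for nearly the whole signal. Here, however, all the particles come from a single synthetic lipid mixture. No cell-derived population competes for the reagent, and simple division is appropriate.

First, remove unbound fluorophore from the sample and from a control prepared without DBCO. Count the particles in each after this cleanup, so that losses do not distort the ratio. Dissolve an aliquot of each in detergent to relieve self-quenching, and read it against standards in the same detergent. Convert molar dye concentration to molecules per millilitre, and divide by liposomes per millilitre, allowing for dilutions. Finally, subtract the control's value and average across replicate reactions.

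Report this figure as mean fluorophores per liposome. Larger liposomes will generally carry more than smaller ones, but the average properly describes the material that was made.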